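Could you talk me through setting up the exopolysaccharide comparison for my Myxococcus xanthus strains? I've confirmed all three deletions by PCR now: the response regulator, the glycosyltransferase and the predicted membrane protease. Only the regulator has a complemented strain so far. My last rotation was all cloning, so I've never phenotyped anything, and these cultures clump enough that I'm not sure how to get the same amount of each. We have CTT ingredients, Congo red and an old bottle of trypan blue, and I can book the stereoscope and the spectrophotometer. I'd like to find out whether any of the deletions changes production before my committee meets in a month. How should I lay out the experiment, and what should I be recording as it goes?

I'd measure trypan blue binding, with Congo red plates for pictures. Test the parent, all deletions, the complement and ideally an EPS-negative difA mutant on three separate days.

Grow in CTT at 32°C to mid-log. Disperse clumps by pipetting, wash, and resuspend in TPM buffer. Mix about 2.5 × 10⁸ cells/mL with 10 µg/mL filtered trypan blue, leave 30 minutes in darkness, spin, and read the supernatant at 585 nm against cell-free dye. Normalize to protein from a matching tube, since clumps distort OD. Pilot the parent first to test the old dye.

Also spot 10 µL on CTT agar with and without 30 µg/mL Congo red, photographing on days 3 and 5. Congo red can inhibit envelope mutants, possibly including your protease deletion, mimicking low EPS, and complementation rescues either defect. If spots are thin or pale, compare colony counts with and without dye, and judge EPS by trypan blue.

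Record culture age, OD, clumping, raw absorbances, colony diameter, growth separately from color, and imaging settings. Treat uncomplemented differences as provisional.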